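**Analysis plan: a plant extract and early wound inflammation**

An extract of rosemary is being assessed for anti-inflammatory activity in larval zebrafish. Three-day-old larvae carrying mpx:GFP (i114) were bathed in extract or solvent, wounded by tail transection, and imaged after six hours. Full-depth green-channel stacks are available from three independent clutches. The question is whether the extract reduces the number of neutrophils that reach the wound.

Neutrophils will be counted in the standard way, as all GFP-positive leukocytes in the wound region.

A second reporter becomes necessary when macrophages are counted with mpeg1:mCherry (gl23), since that line also labels some neutrophils and inflates the macrophage total. This experiment counts neutrophils with mpx:GFP. Any cell that would have been filled with both colors is a neutrophil and is already included in the green count. No additional cross or adjustment is needed.

Files will be coded to conceal treatment, and one intensity threshold will be applied throughout each imaging session. The region will run from the end of the caudal vascular loop to the transected edge. Touching cells will be separated by inspecting consecutive slices, and each cell will be counted once.

Each larva will contribute one count. Extract and solvent will be compared by negative binomial regression, with clutch as a blocking factor. We will report the ratio of mean counts with its 95% confidence interval, and interpret a reduction as fewer neutrophils at the wound at six hours.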